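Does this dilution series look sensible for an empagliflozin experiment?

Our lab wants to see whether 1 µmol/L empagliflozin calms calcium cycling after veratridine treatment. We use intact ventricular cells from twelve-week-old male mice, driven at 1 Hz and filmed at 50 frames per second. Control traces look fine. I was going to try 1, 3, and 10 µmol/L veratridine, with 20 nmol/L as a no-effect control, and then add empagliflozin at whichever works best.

Bracketing the patch-clamp concentration is the common choice, but here it can overshoot by two orders of magnitude or more. Your "no-effect control" is the likeliest working dose. Expect it to cause extra transients within minutes, and expect the micromolar wells to hypercontract beyond rescue. With no pipette controlling voltage or sodium, a tiny persistent current probably builds into a large calcium load.

Use vehicle as your control and center the pilot on 20 nmol/L. No established dose-response curve backs that number, so check it yourself. Dilute further if cells deteriorate, and creep upward if they keep perfect time. Settle where extra beats continue and cells last throughout.

Then follow initially regular cells through baseline, veratridine, added empagliflozin, and empagliflozin washout with veratridine still present. Allow over two minutes each, and tally peaks lacking a stimulus during the last 50 seconds, recorded without interruption. Report 1 − (mean tally with both)/(mean tally with veratridine only). Plan for partial relief, perhaps about half, and look for rebound on washout.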